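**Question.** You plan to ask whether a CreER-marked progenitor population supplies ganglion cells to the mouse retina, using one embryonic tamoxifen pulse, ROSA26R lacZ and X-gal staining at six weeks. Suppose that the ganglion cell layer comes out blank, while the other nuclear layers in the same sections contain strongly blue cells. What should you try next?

**Model answer.** A bad staining solution is ruled out by the blue cells nearby. What remains is a negative result from a chain of events, and a break anywhere in a chain gives the same empty readout. Ganglion cells are born early, so they might precede recombination, or they might fail to express the reporter. Either would make the progenitors seem more restricted than they are.

An empty layer in ROSA26R therefore doesn't exclude descent. First try earlier pulses on successive days, allowing roughly 12 to 48 hours for marking, and remove any neomycin cassette from the driver.

If the blank persists, test the reporter. It labels most adult forebrain neurons with suitable drivers, but apparently misses some in Fgf8-CreER and Fgf17-CreER lineages. This is unexplained, qualitative and inconsistent with some labs' experience, so for retina it is merely a suspicion. Make a separate cross to the neuronal reporter Tau-lox-STOP-lox-mGFP-IRES-nLacZ, matching pulse, age and retinal position. Ganglion cells labeled only there would indicate that ROSA26R overlooks them.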